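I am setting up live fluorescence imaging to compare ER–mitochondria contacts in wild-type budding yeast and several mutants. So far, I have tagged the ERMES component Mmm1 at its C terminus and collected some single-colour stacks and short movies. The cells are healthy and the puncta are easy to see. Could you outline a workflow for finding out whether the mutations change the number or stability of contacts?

A fluorescent Mmm1 punctum is not always a contact. Mmm1 resides in the ER membrane, and about a quarter of cells carrying a C-terminal fusion have foci with neither an adjacent mitochondrion nor detectable partner subunits. Good growth and believable averages will not expose them. One stray per affected cell adds only about 5% to a typical mean, yet any conclusion about that particular spot could be wrong.

1. Change the reporter to Mdm12 or Mdm34, tagged C-terminally at the endogenous locus. This choice matters most.
2. Add a mitochondrial matrix marker, and collect both channels through the full cell depth in 0.2–0.3 µm steps.
3. Judge association in each optical section. Accept foci next to the matrix signal, since the complex is on the surface. You can derive the permitted distance from foci containing two labelled subunits.
4. Wherever you retain Mmm1, count only associated foci, ideally with a second subunit confirming them. Give the fractions of excluded foci and affected cells for every genotype. Describe your present images only as showing Mmm1 foci, because neither intensity nor longevity is a validated filter.
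5. In movies, verify association along the entire track. Require one minute of persistence for a new focus. For merging or splitting, require one minute in each state and confirmation in a single plane. Foci commonly outlast short movies, so those tracks give minimum lifetimes.
6. Compare counts in the same medium, expecting roughly five or six per wild-type cell in glucose. If a mutant has fewer, examine mitochondrial morphology, focus intensity and protein levels. Losing mitochondrial anchoring at the plasma membrane can halve the count without reducing Mdm12 abundance.

These approximate values rest on limited evidence in W303, so measure them in your background. Whether untagged Mmm1 forms strays is unknown. Even verified colocalization does not prove bridging or lipid transfer, and this assay misses other tethers.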